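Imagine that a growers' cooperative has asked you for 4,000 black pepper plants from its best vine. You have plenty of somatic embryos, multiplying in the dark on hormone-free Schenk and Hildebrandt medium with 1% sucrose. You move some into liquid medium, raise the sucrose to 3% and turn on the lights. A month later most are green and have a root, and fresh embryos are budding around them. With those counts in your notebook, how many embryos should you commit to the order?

A pepper specialist would notice that sucrose followed the embryos from one stage into the next. Those fresh buds tell you that the tissue is still proliferating. Look closely and you will probably see weak taproots and glassy shoots too. Expect to lose about half of such plants in soil, even after extra rooting on charcoal. Convert on glucose and you can expect thick, branched taproots, with nearly every plant surviving under controlled conditions.

So keep your dark stocks on 10 g/L sucrose, because 3% glucose suppresses multiplication. For conversion, make full-strength liquid Schenk and Hildebrandt medium with no hormones, no sucrose and 30 g/L glucose. Don't reach for fructose, which gives thin roots. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.

Give each 250 mL flask 50 mL of medium and about 50 mg of torpedo to cotyledonary embryos. Shake at about 25°C with 16-hour days, and change the medium on day 15. Around day 30, pot the green, thick-rooted plantlets straight into equal parts sand and potting soil. Only the poorly rooted ones need solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal. Keep the pots under moistened clear bags for 15 days, with the same temperature and day length and 70% room humidity.

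Now, the evidence comes from one laboratory and closely related varieties, and your greenhouse may be harsher. First take at least three flasks on each sugar right through hardening, scoring root thickness, branching and glassiness. Multiply the fraction converted by the fraction surviving, pick the better sugar, and divide 4,000 by its yield. A yield near one means a little over 4,000 embryos. A yield below one half means more than 8,000.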